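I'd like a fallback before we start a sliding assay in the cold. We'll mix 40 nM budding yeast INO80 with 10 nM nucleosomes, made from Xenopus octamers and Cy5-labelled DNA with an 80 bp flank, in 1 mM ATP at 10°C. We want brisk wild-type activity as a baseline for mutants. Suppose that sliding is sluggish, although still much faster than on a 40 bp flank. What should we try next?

Start with the fact that your enzyme and its substrate come from distantly related organisms. When the two sides of an interaction have diverged, the enzyme can keep its regulation yet work far below its capacity, probably because it seldom reaches its activated form. That is easily mistaken for a bad preparation.

In your assay the divergent side is the frog octamer. It makes yeast INO80 about 45 times slower under these conditions, and also masks the conformational change that accompanies nucleotide binding. The preference for long flanks is about 100-fold with either kind of histone, so that control can't vouch for the substrate. You could spend weeks repurifying healthy enzyme, or warm the reaction and measure every mutant against a depressed baseline.

Change the histones to match the enzyme first. Refold octamers from yeast H2A, H2B and H3, keeping your Xenopus H4, which makes no more than a twofold difference. Replace all three, because the H2A–H2B pair and H3 are each worth about sevenfold and the effects multiply.

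Assemble on the same labelled DNA, and run old and new nucleosomes side by side with one enzyme aliquot at 10°C. Take early time points, and fit each curve to a single exponential with its own plateau. If the new substrate is tens of times faster, use it for the wild type and every mutant.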